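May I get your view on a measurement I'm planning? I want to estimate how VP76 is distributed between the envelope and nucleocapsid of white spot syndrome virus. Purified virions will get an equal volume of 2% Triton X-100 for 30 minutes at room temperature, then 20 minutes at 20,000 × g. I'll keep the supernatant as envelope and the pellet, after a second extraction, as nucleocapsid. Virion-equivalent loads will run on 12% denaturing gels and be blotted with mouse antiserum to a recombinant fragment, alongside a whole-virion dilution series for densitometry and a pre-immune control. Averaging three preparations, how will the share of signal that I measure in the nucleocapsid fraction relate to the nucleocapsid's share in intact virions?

I picture a VP76 molecule as the detergent arrives. It meets 1% Triton, far above the critical micelle concentration, and the envelope dissolves well within 30 minutes. If it sits in that membrane, it should leave in a micelle, which stays up at 20,000 × g. If it is built into the nucleocapsid, mild non-ionic detergent should leave it there, and that large particle pellets.

Could it be released but ride down stuck to the capsid? To change the assignment, much of it would have to survive two extractions. Trapped liquid and incompletely stripped virions should largely disappear in the second, so I expect little carryover. Specific binding through the tegument can persist at low salt, but I have no particular reason to assume that for VP76. I would keep roughly physiological salt present, and a VP28 blot would confirm stripping.

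I also wonder about protein leaving in the second supernatant. That should be a small amount, and comparing the summed fractions with the whole-virion series would expose a substantial loss.

I therefore expect your measured share, read within the linear range, to approximate the nucleocapsid's share in intact virions. A strong pellet signal would indicate real nucleocapsid association, although I wouldn't interpret a few percent in either fraction as a separate pool.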